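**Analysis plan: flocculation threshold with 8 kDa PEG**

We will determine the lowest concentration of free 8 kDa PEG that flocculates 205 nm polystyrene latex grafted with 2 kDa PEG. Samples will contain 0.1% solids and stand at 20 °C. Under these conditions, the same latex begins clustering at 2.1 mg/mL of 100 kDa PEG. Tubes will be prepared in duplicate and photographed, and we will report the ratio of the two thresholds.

We will first multiply the long-chain threshold by 40–50, centering the search on 84–105 mg/mL. Overlap scaling suggests only about 15 mg/mL, and tubes around that value would probably all stay dispersed.

Using a 300 mg/mL stock, we will test 0, 40, 60, 80, 100, 125 and 150 mg/mL. A positive tube must separate rapidly, form sediment and redisperse on dilution below onset. Because support for the multiplier is slight, we will calculate our ratio only after refining the measured transition, extending the series upward if every tube is negative.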